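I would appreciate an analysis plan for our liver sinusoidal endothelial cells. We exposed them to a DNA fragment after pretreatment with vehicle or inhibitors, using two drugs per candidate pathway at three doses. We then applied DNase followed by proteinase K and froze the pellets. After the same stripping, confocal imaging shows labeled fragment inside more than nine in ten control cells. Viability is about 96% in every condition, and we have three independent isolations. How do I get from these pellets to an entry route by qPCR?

The fragment in each pellet is the sum of what cells actively internalized and whatever entered through damaged membranes. The treated-to-control ratio is therefore roughly r + kd/f. Here r is the proportion of true uptake remaining, f is the fraction of cells that normally take up DNA, d is the fraction made leaky, and k is the load of a leaky cell relative to a competent one.

Trouble comes when f is near 1%, because leakage in just another 1% of cells can then mask a total block. Your images put f above 0.9. At comparable loads, the same leakage would add only about 0.01 to your ratio, and viability is steady across conditions. The standard analysis is appropriate.

1. Extract all pellets in the same way, processing treated samples alongside their controls so that handling does not mimic a drug effect.
2. Run dilution series for the fragment and a genomic reference to confirm similar, near-complete amplification efficiencies. Include no-template wells and DNA from unexposed cells to reveal background.
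3. Measure both targets in each sample, average the technical replicates, and calculate ΔCt as fragment Ct minus reference Ct. This corrects for cell input.
4. Subtract the vehicle ΔCt from the same isolation to obtain ΔΔCt. The proportion of uptake remaining is 2^(−ΔΔCt).
5. Plot all three isolations against dose. Calculate uncertainty on the Ct scale, using isolations as your replicates.
6. Look for a reproducible decrease that deepens with dose, and read it as reduced internalization.
7. Assign a route when both drugs directed at it agree. If only one works, leave the assignment open, since these compounds are imperfectly selective. If drugs against two pathways work, both may contribute.

You can go ahead with the pellets you already have.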